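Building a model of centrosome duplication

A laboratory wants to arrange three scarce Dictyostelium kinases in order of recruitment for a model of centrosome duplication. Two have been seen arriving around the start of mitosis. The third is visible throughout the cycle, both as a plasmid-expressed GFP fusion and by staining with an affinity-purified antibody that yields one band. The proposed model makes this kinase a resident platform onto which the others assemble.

The platform role depends on a residence time that has not been established. Surplus fusion protein can populate the centrosome outside its normal period, while an antibody can label a permanent component that comigrates with its target. Concordance between these methods is consequently compatible with a visit lasting only minutes.

Recruitment order should come from live recordings of endogenous knock-ins. Each kinase is tagged with mNeonGreen under its own promoter, and each line is verified by PCR and compared with the parent for growth, development and mitotic duration. Dim lines receive a tandem tag, which adds brightness without requiring more protein.

Each line is filmed with red tubulin, taking interphase microtubule breakdown as zero. Early arrival times t are divided by that cell's anaphase onset time A. Later events are expressed as (t−A)/(C−A), where C is the time of cytokinesis. Means, standard deviations and cell numbers then show whether an order can be resolved.

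The result orders detectable arrival only. It does not establish activation order, exclude a faint resident pool or prove antibody cross-reaction, which requires staining null or depleted cells.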